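A flush of red appears in wounded zebrafish muscle fibres, then fades, after their red precursor cells have been killed. The fibres have probably soaked up protein from the dead cells, so scoring them as newly repaired overstates the precursors' contribution.

On a protein gel, the wrong subunit can light up. A probe binds its target through a disulfide bond, and a free thiol on the partner subunit steals it. Both readouts show where a label ended up and conceal its journey.

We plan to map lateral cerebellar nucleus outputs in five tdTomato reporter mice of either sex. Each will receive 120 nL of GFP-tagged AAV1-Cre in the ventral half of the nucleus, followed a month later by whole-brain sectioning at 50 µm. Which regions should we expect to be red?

Our label also has opportunities to stray before we look. Virus corresponds to the loose protein or probe, and nearby neurons to the accidental recipients. Alongside contralateral red nucleus and motor thalamus, we may therefore see a few reuniens cells and sparse amygdala fibres, and wrongly list them as cerebellar.

Both regions receive parabrachial input, and AAV1-Cre can infect parabrachial neurons beyond a clean-looking spot, probably through the superior cerebellar peduncle.

1. Lower the volume and move the tip dorsally.
2. Search the whole ipsilateral parabrachial nucleus for GFP as intense as the core.
3. Exclude mice with substantial infection or strongly labelled parabrachial pathways, and log trace infection.
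4. Confirm unexpected targets retrogradely before calling them cerebellar.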